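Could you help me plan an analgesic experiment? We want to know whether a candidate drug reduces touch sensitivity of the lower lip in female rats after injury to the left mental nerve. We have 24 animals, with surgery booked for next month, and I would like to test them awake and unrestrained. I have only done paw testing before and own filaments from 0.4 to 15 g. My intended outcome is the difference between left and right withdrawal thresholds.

Order heavier filaments first. Rats investigate anything nearing their faces, so you will need to occupy them with food, and feeding thresholds average roughly 16–32 g. Your kit would cut off many readings.

1. Spend about 12 days teaching them to rear and nibble continuously at a hand-held biscuit, withdrawing it whenever they snatch.
2. With ethical approval, fast them overnight before sessions. Take three baselines.
3. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start at 8 g, descending after a flinch and otherwise ascending, for six responses around threshold per side.
4. Calculate grams as 10^(X + 0.20k), where X is log10 of the final force and k is Dixon's tabulated value.

Change your outcome too. The intact side's threshold can roughly double after constriction, creating a gap without any sensitisation. Compare each side with its own baseline, shams and vehicle controls.

This approach rests on limited evidence in males, so confirm that your females' baselines fall within range. Record eating, since a drug that alters appetite could shift thresholds.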